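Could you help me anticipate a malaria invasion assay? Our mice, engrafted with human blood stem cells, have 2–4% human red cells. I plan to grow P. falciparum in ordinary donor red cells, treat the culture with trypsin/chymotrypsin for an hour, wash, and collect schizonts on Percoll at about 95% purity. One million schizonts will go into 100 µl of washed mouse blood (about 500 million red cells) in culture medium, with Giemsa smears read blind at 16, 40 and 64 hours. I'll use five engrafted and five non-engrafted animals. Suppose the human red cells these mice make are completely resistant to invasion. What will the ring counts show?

The ring counts should be at or near zero in both groups, with no meaningful excess in blood from engrafted mice and no rise over the three time points.

The schizonts will rupture and release merozoites, but these stay invasive for only minutes and will have almost nowhere productive to go. Your 10 to 20 million mouse-made human cells are resistant by assumption, and mouse red cells do not sustain P. falciparum growth. Any occasional entry into a mouse cell would occur in both groups.

The other possible hosts are the donor red cells that come through the Percoll with the schizonts, so it is worth asking whether they could mimic a positive result. At 95% purity, you are adding roughly 50,000 of them to 500 million cells, or one in 10,000. Even if every one were invaded, that would be only 0.01% parasitaemia, or about one ring per 10,000 cells counted. The real figure will be far lower, because trypsin and chymotrypsin strip the main receptors used for invasion, and mature red cells cannot replace them. The non-engrafted samples also receive the same inoculum, so these cells cannot create a difference between the groups.

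At 16 hours, when first-round rings should be easiest to find, expect residual pigment, perhaps a few unruptured or dying schizonts, and at most a stray ring. At 40 hours there should be essentially no maturing trophozoites or schizonts, and at 64 hours there should be no second wave of rings. Susceptible human cells would instead give rings above the non-engrafted background, followed by maturation and reinvasion, so your design should correctly reflect the resistance you have supposed.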